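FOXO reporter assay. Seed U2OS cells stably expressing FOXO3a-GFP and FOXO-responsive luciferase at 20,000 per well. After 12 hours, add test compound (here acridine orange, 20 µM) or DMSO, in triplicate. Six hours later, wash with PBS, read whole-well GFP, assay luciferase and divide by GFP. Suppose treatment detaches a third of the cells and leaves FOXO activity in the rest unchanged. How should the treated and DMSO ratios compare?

Dividing by GFP normally corrects for cell loss: both signals fall to two thirds and the ratio stays put. That relies on the test compound being nonfluorescent or washing away, so that green light measures only the reporter.

Acridine orange meets neither condition. It enters cells, accumulates in acidic vesicles and binds nucleic acids, so a PBS wash leaves plenty behind. Bound to DNA, it absorbs near 500 nm and emits near 525 nm, squarely in the GFP channel. Assuming 100 µL per well, you add 2 nmol. Retaining just 1% would leave roughly a billion dye molecules per cell, against perhaps a million GFP molecules. Even with substantial quenching, the dye should dominate. It could also absorb some luciferase light, but that is probably a smaller effect in the same direction.

Your treated ratio should therefore be well below the DMSO ratio, probably severalfold or more, falsely suggesting FOXO inhibition. Luciferase will fall to about two thirds while apparent GFP rises. Confirm this with treated parental U2OS cells, and normalize instead to cell counts or total protein measured in parallel wells with a dye blank.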